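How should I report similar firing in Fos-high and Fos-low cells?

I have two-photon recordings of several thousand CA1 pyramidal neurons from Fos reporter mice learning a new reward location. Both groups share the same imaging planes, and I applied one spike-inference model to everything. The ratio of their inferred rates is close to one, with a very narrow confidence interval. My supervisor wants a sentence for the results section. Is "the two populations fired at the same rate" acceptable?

I would avoid that sentence. Your result suggests that the Fos-high cells fire more, or arrange their spikes differently.

When made to fire identical spikes in slices, Fos-induced CA1 pyramidal cells give smaller calcium transients than non-induced cells. A single model will therefore probably miss more of their spikes. Their kinetics and intrinsic electrophysiology look similar, so routine quality checks will not warn you. Thousands of cells just give you a precise estimate of a biased ratio.

For now, write: "The groups had comparable inferred rates. True firing may be higher in Fos-high cells, given their smaller calcium responses to spikes ex vivo."

To put a number on the difference, do the following.

1. Prepare slices with the indicator and expression method used in your experiment. Image adjacent induced and non-induced cells while recording in current clamp.
2. Evoke known spike counts, including bursts, and compare peak ΔF/F, integrated ΔF/F and decay at every count.
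3. Calculate g = (Fos-high integral per spike) / (Fos-low integral per spike).
4. Calculate R, the high-to-low ratio of integrated ΔF/F per second during behaviour. If responses are roughly linear, the firing ratio is R/g. As pure arithmetic, R = 1 and g = 0.75 would mean a third more spikes. Propagate uncertainty across animals, and report a range if g depends on count.
5. Bring the calibration traces to your in vivo noise level, run your model, and compare the fraction of spikes recovered in each group. Small transients may fall below threshold and add to the loss.

Also show transient rate, amplitude, duration and integral individually. Extra Fos-high signal during navigation can appear mainly as longer transients.

Do measure your own g. The evidence comes from a few young mice of one line, the mechanism is unknown, and other reporters or indicators may behave differently. Distinguishing spike number from pattern during your task requires electrophysiology.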